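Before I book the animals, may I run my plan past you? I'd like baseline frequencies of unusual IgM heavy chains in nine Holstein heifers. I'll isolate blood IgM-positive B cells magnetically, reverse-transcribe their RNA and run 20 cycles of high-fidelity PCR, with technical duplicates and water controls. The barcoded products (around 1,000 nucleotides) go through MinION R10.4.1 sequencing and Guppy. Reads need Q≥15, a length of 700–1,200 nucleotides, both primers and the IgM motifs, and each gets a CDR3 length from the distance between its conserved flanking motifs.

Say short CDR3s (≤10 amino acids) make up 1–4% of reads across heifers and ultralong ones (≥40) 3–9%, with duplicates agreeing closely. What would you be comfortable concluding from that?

The comparison is between length classes within one library, so what matters is whether anything besides abundance treats those classes differently.

Nanopore insertions and deletions need not cancel, because a common class can spill into a rare one. However, Q15 means about 3% error at worst on average, only partly indels, so a CDR3 would typically shift by zero to a few nucleotides. Ordinary bovine CDR3s centre in the twenties of amino acids and would need to lose or gain roughly 30–50 nucleotides to cross either threshold. Only borderline sequences should switch class, provided length is measured in nucleotides between the anchors, without relying on translation of frameshifted reads.

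Length-dependent recovery would also be shared by duplicates, so their agreement cannot exclude it. Yet an ultralong CDR3 adds only about 50–150 nucleotides to a 1,000-nucleotide product. Even a 1% efficiency disadvantage per cycle would cost under a fifth of the signal over 20 cycles, leaving the overall picture intact. The read-length histogram will show whether the 1,200 ceiling clips the longest products.

Finally, reads count transcripts, and antibody-secreting cells contribute disproportionately. This limits conversion to cell frequencies but does not undermine a description of the expressed repertoire.

The plan is sound, and the result would support concluding that both classes are reproducible minority components of the expressed blood IgM repertoire in these heifers, at approximately 1–4% short and 3–9% ultralong. These should be reported as read frequencies, with differences between animals credible where they clearly exceed those between duplicates.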